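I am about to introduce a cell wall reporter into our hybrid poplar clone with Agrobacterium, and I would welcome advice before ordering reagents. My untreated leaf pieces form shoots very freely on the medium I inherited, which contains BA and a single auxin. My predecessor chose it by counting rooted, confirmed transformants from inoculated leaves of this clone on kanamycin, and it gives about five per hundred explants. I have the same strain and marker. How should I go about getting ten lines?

Go ahead with the inherited recipe. Comparing different auxins at closely spaced doses is worthwhile when a medium has proved itself only on untransformed tissue, since infected cells under selection may respond differently. Yours was chosen by recovering transformants under the conditions you will use, so that concern does not apply. At 5%, 200 explants give ten lines on average. Inoculate about 320 over several batches for a comfortable margin, include uninoculated selection controls, keep one shoot per explant, and confirm the rooted plants as usual.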